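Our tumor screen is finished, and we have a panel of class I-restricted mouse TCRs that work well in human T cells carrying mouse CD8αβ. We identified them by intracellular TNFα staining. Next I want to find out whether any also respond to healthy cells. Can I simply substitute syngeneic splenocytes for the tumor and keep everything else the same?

Make one major change: let CD107a lead, and keep TNFα beside it. Healthy cells probably display less antigen, so a receptor that recognizes them may drive obvious degranulation with hardly any cytokine. Your current assay could pass it.

Expose your hits and several irrelevant TCRs to medium, tumor, and dye-marked fresh and cultured splenocytes. Have fluorescent anti-human CD107a present from the outset, introduce brefeldin A with monensin after an hour, and stain at hour five. Read live, dye-free human cells positive for mouse TCRβ and mouse CD8.

For each marker, background is whichever is greater, that TCR in medium or irrelevant TCRs on matching targets. A repeatable rise of three negative-control standard deviations in either marker is a reasonable initial definition of self-reactivity. Verify small rises by blocking class I.

How often TNFα misses these receptors is unknown, so check both markers' sensitivity by titrating a known peptide with its TCR. Only double negatives with sound controls count as provisionally tumor-specific, and other tissues remain untested.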